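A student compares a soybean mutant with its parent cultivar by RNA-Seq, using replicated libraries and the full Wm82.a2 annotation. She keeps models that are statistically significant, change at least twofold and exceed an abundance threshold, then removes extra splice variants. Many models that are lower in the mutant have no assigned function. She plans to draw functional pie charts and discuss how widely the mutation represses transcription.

**1. What could make her overestimate repression despite those filters?**

Dozens of Wm82.a2 models are stretches of ribosomal DNA that collect reads from residual rRNA. If mutant libraries contain less rRNA, these all decline together. They can be abundant and consistent, and they have separate locus names, so each filter lets them through. One underlying difference may fill as much as a third of the lower list.

**2. What should she do before drawing the charts?**

She should align the model sequences to nuclear and organellar rRNAs, taking around 90% identity across 100 bases as a starting threshold, because functional labels may be missing or wrong. She should tabulate higher and lower models both including and excluding the matches. The charts should come from a fresh normalization and test without them. Ribosomal protein genes remain as their own category.

**3. If the matches all decline, has the mutation reduced rRNA?**

That does not follow. Preparation differences are a plausible but unproven cause, and evidence on how often this happens is sparse. She can plot each library's rRNA fraction by genotype and extraction batch, but a biological claim needs a separate measurement on unselected RNA.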